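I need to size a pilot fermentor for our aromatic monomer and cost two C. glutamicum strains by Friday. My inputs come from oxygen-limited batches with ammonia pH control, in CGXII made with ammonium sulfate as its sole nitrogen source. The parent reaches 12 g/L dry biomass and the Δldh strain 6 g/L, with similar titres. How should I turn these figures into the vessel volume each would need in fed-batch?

Treat any sizing as provisional, because your medium lacks urea, which can restore Δldh growth to roughly the parent's. Your mutant already makes twice the product per biomass and might need the smaller vessel.

Evidence is limited, so first run both strains in replicate with and without 5 g/L filter-sterilised urea, at identical agitation, aeration and volume. If growth recovers, compare both in fed-batch with urea. Then divide required product per run by measured titre to get working volume. Do not simply double the mutant's titre, since its per-biomass advantage will probably shrink.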